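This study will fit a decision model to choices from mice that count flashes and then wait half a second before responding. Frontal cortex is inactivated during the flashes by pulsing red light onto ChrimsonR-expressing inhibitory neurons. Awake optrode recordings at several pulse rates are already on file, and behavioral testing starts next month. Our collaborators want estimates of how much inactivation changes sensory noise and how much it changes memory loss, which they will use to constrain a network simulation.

Both estimates depend on when cortex is actually silent. Rapid trains can prolong inhibition far beyond channel and synaptic time constants, so the model could attribute forgetting during the wait to inactivation during the flashes. We will therefore first extract recovery time and suppression, 1 − (illuminated firing / baseline firing), at each recorded rate. Behavioral sessions will use the lowest rate with almost complete suppression and recovery that is brief relative to the wait. We provisionally expect about 10 Hz with 2 ms, 2 mW pulses, but support is limited and our recordings will decide.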